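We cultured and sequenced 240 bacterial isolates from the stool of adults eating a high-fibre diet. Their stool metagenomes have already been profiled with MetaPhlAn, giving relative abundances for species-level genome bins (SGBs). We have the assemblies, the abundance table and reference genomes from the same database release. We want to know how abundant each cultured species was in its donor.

Each abundance comes from reads matching marker genes. An isolate's nearest SGB by average nucleotide identity (ANI) comes from whole-genome similarity. Different evidence can give different labels, even for an entire bin within one database release, so joining by ANI can retrieve false zeros or another bin's abundance.

It follows that isolates must pass through the profiler too. Simulate reads separately from all 240 genomes and profile them with the metagenomes' software version, database and settings. Keep agreeing labels, adopt MetaPhlAn's where a bin consistently disagrees, and settle mixed bins individually. Give genomes failing the ANI cutoff their MetaPhlAn label.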